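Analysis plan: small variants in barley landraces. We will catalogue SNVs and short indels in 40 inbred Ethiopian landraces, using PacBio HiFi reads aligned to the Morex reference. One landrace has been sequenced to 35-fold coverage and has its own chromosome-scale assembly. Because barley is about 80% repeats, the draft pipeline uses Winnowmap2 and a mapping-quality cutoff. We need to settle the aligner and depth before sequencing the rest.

Our default will be minimap2. Although the two aligners perform alike in humans, we expect lower small-variant F1 from Winnowmap2 in a divergent plant. Reads from landrace sequence that Morex lacks have no correct position, so they settle on related repeats, even at mapping quality 60 inside confident regions. Cutoffs and masks therefore miss them, and they can cost more accuracy than polyploidy does.

1. We will build a truth set by aligning the landrace assembly to Morex with minimap2's asm5 preset, or asm20 if divergence is high. We will retain one-to-one regions and check variants against read k-mers, aiming for over 99% support.
2. We will align reads with both programs at 10-, 20- and 30-fold coverage and run GATK HaplotypeCaller at ploidy 2. Calls with quality by depth below 2, or below 5 for single-base indels, will be removed.
3. We will report precision P, recall R and F1 = 2PR/(P+R), separating SNVs from indels and allele detection from correct genotyping.
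4. We will classify the errors. Clustered false SNVs with high recall suggest mismapping. Detected alleles with wrong genotypes indicate dosage uncertainty. Scattered single-copy indels that increase with depth suggest sequencing artifacts.
5. As the deciding test, we will simulate 10- and 30-fold reads from the landrace assembly, keep those with over half their bases originating in one-to-one regions, and run both filtered and unfiltered sets. If mismapping is responsible, filtering should restore precision and remove its decline with depth, possibly at some cost in recall.
6. If it is confirmed, we will try a closer reference, stricter masks or a pangenome with similar haplotypes, benchmarking each because these remedies are unproven.

Evidence for the aligner ranking is thin, and a minimap2-derived truth set may favor minimap2, so our own scores will inform the final choice.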